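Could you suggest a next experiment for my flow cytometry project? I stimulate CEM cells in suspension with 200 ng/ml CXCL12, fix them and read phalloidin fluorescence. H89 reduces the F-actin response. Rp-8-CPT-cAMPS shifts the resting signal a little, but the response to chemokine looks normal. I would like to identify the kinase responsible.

First rerun the assay with a CXCL12 series that includes 50 ng/ml, holding the antagonist constant. Where vehicle samples still respond clearly, compare each treatment's increase over its own baseline.

Your antagonist competes with cAMP, which CXCL12 rapidly elevates in CEM cells, partly via calcium and despite Gi coupling. Strong stimulation can thus hide an inhibition that appears at a quarter of the dose. This is not established for your readout, so verify PKA suppression with a biosensor before attributing H89's effect to another kinase.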